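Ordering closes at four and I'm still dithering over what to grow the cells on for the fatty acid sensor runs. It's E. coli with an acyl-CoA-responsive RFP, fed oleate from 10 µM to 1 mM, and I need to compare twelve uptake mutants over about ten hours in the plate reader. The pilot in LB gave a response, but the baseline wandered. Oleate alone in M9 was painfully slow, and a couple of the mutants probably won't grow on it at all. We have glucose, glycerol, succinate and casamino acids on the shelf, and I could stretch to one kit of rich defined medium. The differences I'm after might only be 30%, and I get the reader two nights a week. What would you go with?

I'd use M9 with 0.4% glycerol and 0.2% casamino acids, and skip the kit. Every mutant should grow without needing oleate, and glycerol avoids the strong repression of fatty acid uptake genes that glucose causes. Do check before four that you have a carrier for the oleate, such as Brij 58.

1. Grow the starters in the same medium, adding thiamine if needed, and use one batch of casamino acids throughout.
2. Keep Brij 58 at 0.5% in every well, and include cell-free oleate blanks to catch cloudiness.
3. Start at OD600 0.02 in 200 µL, shake at 37 °C and read every ten minutes. Compare RFP per OD over the same OD window, so growth differences don't masquerade as uptake differences.
4. Use the first night for a full wild-type dose response, then choose two doses below saturation, where a 30% difference can show.
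5. Run all twelve mutants and the wild type at zero and those two doses in duplicate. That takes 78 wells, leaving room for controls. Repeat on three nights with fresh colonies and shuffled positions, and you'll finish in two weeks.

If growth is too slow, raise the casamino acids to 0.5%. The rich defined kit, made with glycerol instead of its glucose, is worth buying later only if growth or the baseline is still troublesome.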